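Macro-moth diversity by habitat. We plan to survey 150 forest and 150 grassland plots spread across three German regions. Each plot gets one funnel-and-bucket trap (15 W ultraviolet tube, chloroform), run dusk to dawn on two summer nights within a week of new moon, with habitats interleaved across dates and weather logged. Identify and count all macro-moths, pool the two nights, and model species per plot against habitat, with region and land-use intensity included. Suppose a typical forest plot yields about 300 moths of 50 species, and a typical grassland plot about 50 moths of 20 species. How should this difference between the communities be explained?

Your plots get equal trapping effort, but that only cancels out if it samples both communities equally well. A catch of 50 moths has far fewer chances to include uncommon species than a catch of 300, so some richness gap would appear even if both came from an identical community.

We can size this roughly by assuming a log-series abundance distribution. Your forest figures give a Fisher's alpha of about 17, and your grassland figures about 12. Drawing just 50 moths from the forest catch would then yield around 23 species, against 20 in grassland. A 2.5-fold difference shrinks to about 1.2-fold at equal numbers. On the same assumption, sample coverage is about 95% in forest and 80% in grassland, so the grassland lists are appreciably less complete. Having 150 plots per habitat makes that bias more precise without removing it.

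The sixfold difference in catch also needn't mean a sixfold difference in density. Forest is generally more sheltered and warmer at night, which favours flight, while a lamp in grassland is visible farther away but competes with a brighter sky. Interleaving dates balances passing weather, but these habitat differences persist every night. They could plausibly alter the catch ratio substantially, although their net effect can't be recovered from these counts.

I would explain the result mainly as more moths being caught in forest, with more species recorded as a consequence. Forest may well support more moths, but 50 versus 20 does not establish a community 2.5 times as rich, or call for an explanation such as more niches. Use each plot's species counts to compare diversity at equal coverage, check it against rarefaction to equal numbers, and model catch separately as activity-density. I expect a considerably smaller forest advantage to remain, and that remainder, along with species composition, is what needs an ecological explanation.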